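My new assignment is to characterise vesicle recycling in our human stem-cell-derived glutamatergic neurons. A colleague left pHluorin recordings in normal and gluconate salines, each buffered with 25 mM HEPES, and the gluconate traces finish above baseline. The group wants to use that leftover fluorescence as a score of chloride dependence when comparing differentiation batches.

Before adopting this score, I need to know whether it tracks our buffer. Removing chloride can make final vesicle pH sensitive to trapped buffer, so using the same HEPES everywhere does not protect me.

I will cross chloride, gluconate and non-buffering methanesulfonate with 5 and 25 mM HEPES, measuring endpoints and the decay of acid-protected fluorescence. If methanesulfonate or reduced HEPES erases the leftover signal but acidification remains sluggish, I will score the slowing instead. Support comes only from hippocampal cultures, so this comparison must establish whether our human cells behave likewise.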